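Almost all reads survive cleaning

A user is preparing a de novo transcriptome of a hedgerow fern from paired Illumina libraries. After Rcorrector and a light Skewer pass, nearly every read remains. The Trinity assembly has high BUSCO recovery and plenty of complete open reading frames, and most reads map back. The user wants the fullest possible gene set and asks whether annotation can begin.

Annotation can begin. High retention is the expected result of light trimming and needs no fix here.

It becomes a concern when the reads feed SOAPdenovo-Trans at k = 25, where gentle cleaning can forfeit around half of the recoverable BUSCO genes. That program should receive corrected reads that have been adapter-clipped and trimmed with a Q15 sliding window, even at the expense of nearly a quarter of them.

This assembly was made with Trinity, which is much less sensitive and usually recovers slightly more genes from lightly trimmed reads. Stricter trimming could give a somewhat cleaner assembly, but at a small cost in genes, and completeness is the stated goal. The quality checks agree. Inadequate cleaning would be suspected if BUSCO recovery, open reading frame content and mapping were all low, and here all three are healthy.

Keep the current settings, record them with the software versions, and archive the uncorrected reads for any later variant analysis. Send the existing assembly on for annotation.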